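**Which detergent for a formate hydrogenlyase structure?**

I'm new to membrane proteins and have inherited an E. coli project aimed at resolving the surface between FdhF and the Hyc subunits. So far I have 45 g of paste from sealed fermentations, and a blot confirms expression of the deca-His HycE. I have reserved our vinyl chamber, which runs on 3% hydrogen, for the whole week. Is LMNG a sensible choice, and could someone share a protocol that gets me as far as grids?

Formate hydrogenlyase keeps its hydrogenase activity and its FdhF under opposite purification conditions. Under a few percent hydrogen, it stays active but comes off the columns almost devoid of FdhF. In air it suffers oxidative damage, yet a fraction holds on to that subunit. LMNG is fine, but for your question you should cancel the chamber booking and work in ordinary air all the way to vitrification.

Start with a third of your paste.

1. Suspend it in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, and break it by sonication or pressure. Neither the choice of lysis method nor this little DTT should cost you FdhF.
2. Spin for 15 minutes at 4,000g, then spin the supernatant for 60 minutes at 100,000g.
3. Stir the membrane pellet in buffer with 0.5% LMNG for an hour. From then on, 0.005% is enough.
4. Apply the extract to nickel resin with 50 mM imidazole present, rinse at that concentration, and collect protein across approximately 70–300 mM.
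5. Leave imidazole out of the sizing column. You want the leading species of the main pair, as the trailing one has no HycC or HycD.
6. Run each fraction on a gel and combine those where the 80 kDa band tracks the Hyc bands. Get it identified by mass spectrometry, and work out your yield before touching the other 30 g.
7. Make grids in air.

Don't be reassured by a tidy peak or a fast hydrogenase assay, since both are possible without FdhF. Equally, don't be alarmed by a weakish FdhF band or hydrogen uptake down some 20-fold.

You should find FdhF touching HycB and HycF. State that the sample saw air, and don't lean on details around the [NiFe] centre or membrane junction. This is all based on one lab's work, and whether an anaerobic box without hydrogen would save both properties is unknown. Splitting a batch and comparing FdhF relative to HycE would test that.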